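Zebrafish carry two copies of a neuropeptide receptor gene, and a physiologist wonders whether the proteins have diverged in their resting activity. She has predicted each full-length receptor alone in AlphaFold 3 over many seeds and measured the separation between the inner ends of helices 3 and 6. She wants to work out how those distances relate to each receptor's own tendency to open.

Start with what produces a distance. The predictor learned from structures in which open receptors commonly hold part of a G protein or arrestin. Her input contains neither, but it includes a flexible C-terminal tail that can be placed in the same cavity. Because helices and tail are built together, each distance may combine the core's preference, training bias, and room made for the tail.

Two paralogs with different tails could thus appear different even if their cores behave alike. Masking residues with low pLDDT cannot separate these contributions, since the helix coordinates are already fixed. Only a new prediction without the tail removes its contribution.

She should count models with inserted tails, cut both sequences at equivalent positions just beyond helix 8, and run 20 seeds of five models each. Helix 8 should stay folded, and a nearby cut should give similar distances. The bias has no established size, so she must measure it by comparing each paralog before and after cutting. Differences between the shortened paralogs then suggest what to test in a basal signaling assay.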